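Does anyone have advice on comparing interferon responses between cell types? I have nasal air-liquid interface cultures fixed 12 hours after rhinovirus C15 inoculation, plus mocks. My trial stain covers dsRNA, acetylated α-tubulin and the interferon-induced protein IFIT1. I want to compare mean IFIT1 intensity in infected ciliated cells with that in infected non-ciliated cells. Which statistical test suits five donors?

**Best answer:** Fix the grouping first. Infection can disperse apical tubulin by 12 hours while FOXJ1 stays, so your "non-ciliated" group may include damaged ciliated cells. You could mistake an effect of damage for a cell-type difference.

Add FOXJ1, treat positive cells as ciliated regardless of tufts, and keep tubulin pattern as a separate variable. Then compare donor means with a paired test, provided both groups contain enough cells.

Results vary between labs, so confirm that tuft loss among FOXJ1-positive cells is greater in infected cells than in bystanders and mocks.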